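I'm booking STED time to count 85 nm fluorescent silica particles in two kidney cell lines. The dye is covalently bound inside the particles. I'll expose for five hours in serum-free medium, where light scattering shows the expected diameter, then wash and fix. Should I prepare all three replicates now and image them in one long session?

Dye leakage is the usual worry, but your covalent label makes that unlikely.

Your schedule depends more on whether things that are separate during a preliminary test stay separate until they are counted. Those that bunch together get tallied once. Dental biofilms pose this problem: sonication that disperses controls leaves stressed samples lumpy, which should lower their colony counts. In your case, the line that collects more clumps might appear to take up less, and replication would only repeat the error.

On lung cells, serum-free silica can form micrometre-sized agglomerates despite good sizing results, saturating STED detectors and making segmentation impossible. For kidney cells that is a suspicion, so book a short pilot first. Expose both lines to about 50 µg/mL, freshly diluted in medium with 10% fetal bovine serum. Look on the cells for distinct spots without large clumps, reducing the dose if necessary. Prepare your replicates, with serum, once both lines pass.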